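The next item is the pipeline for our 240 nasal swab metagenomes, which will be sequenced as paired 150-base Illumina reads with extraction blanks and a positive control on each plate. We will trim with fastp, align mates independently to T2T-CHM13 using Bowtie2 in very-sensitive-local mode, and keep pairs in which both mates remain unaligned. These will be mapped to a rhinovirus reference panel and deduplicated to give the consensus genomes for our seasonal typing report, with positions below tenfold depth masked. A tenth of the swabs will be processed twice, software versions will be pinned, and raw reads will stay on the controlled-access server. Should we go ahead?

Our main question is whether such permissive host filtering could discard rhinovirus reads. For a 150-base read, Bowtie2's default local threshold is a score of about 60, equivalent to 30 perfectly matched bases, and a hit on either mate loses us the pair. That sounds aggressive, but about 120 windows per read against six billion positions on the two human strands gives a chance exact match less than once per million reads. Even if tolerated mismatches and AT-rich composition raised that a thousandfold, we would lose around one pair in a thousand.

Could losses concentrate in one region and leave a gap? Rhinovirus has no integrated counterpart in the human genome or long human-like repeats. Its poly(A) tail may be caught, as may occasional host-virus chimeras, but neither should affect the capsid sequence we type from. Any human reads that slip through are unlikely to map to the viral panel, and the raw data remain under controlled access.

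As for depth, tenfold coverage of 7.2 kb takes about 240 unique pairs if spread evenly, and realistically several times that. Weak swabs may fall short, but masking will make that visible as missing sequence. Paired deduplication should cost little real coverage near that threshold, because independent fragments will rarely share both ends. Divergent strains could map less well, though we would expect conspicuous capsid gaps rather than a convincing wrong type. The blanks and positive controls address plate contamination and failed recovery, and the 24 repeated swabs will show whether calls are reproducible.

None of these risks looks large enough to distort a seasonal typing report, so we will go ahead with the pipeline as written.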